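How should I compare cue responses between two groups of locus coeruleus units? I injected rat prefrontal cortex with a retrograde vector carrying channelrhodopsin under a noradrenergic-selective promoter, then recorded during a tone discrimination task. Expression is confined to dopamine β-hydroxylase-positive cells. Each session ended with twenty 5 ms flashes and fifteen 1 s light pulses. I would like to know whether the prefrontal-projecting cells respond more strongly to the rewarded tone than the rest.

**Best answer:** Most people would start by picking the units that lock to the 5 ms flashes. That could put a third to a half of your light-excited cells in the comparison group, blurring any difference. These neurons charge slowly, and weak retrograde expression can leave them needing tens of milliseconds of light. Timing rules guard against synaptic excitation, but noradrenergic cells appear to inhibit their untransduced neighbours.

Build your groups from the 1 s pulses:

1. Count spikes during each pulse and the second before it.
2. Tag units with a consistent rise (paired permutation test, say p < 0.01) and matching evoked and spontaneous waveforms, however poorly they lock.
3. Call unaffected or inhibited units untagged if nearby responses confirm illumination. Set aside only those with poor isolation, inconsistent responses or doubtful light delivery.

Then compare tone responses, remembering that some untagged cells may also project to prefrontal cortex.

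The loss estimate is rough, the inhibition evidence comes from young rat slices, and other labs' results are mixed. Check some slow responders by antidromic collision testing.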